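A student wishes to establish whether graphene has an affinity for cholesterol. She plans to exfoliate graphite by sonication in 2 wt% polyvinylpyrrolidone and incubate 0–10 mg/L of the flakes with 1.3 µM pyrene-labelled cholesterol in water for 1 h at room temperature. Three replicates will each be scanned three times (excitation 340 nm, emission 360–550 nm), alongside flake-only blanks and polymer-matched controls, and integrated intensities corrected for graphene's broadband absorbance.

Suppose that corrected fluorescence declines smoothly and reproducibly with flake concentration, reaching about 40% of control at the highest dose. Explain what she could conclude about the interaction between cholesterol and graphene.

Graphene quenches nearby fluorophores efficiently, so a dose-dependent loss of fluorescence can reasonably indicate adsorption. Attenuation of light by the flakes could imitate this, but the absorbance correction should remove most of that effect, while the blanks and polymer-matched controls cover background and free polyvinylpyrrolidone. A residual optical error is unlikely to explain a 60% loss.

The harder question is which part of the probe adsorbs. Labelled cholesterol analogues were developed for membranes and lipid-binding proteins, where their use assumes that the sterol largely determines location and the label merely reports it. Graphene breaks that assumption. Pyrene is a flat aromatic system that stacks strongly on graphitic surfaces, so much so that it is a standard anchor for attaching other molecules to them. A pyrene conjugate would be expected to bind and be quenched even if its partner had no affinity for graphene. The label's contribution is likely to match or exceed the sterol's and could account for the whole curve. The polymer coating may reduce the available surface, but does not make it selective for cholesterol.

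The probe is also poorly soluble and likely to aggregate at 1.3 µM in water. Flakes could collect aggregates or shift the balance between monomer emission and excimer emission near 470 nm, both of which fall within the integration window. The 60% loss therefore cannot be equated with 60% bound.

She could conclude that the coated flakes quench, and probably adsorb, pyrene-labelled cholesterol, but not that cholesterol itself has an affinity for graphene. It may well have one, but this result is expected either way. A sterol-free pyrene derivative should be tested and will probably also be strongly quenched. To answer her question, she should measure binding of unlabelled or isotopically labelled cholesterol to separated flakes, keeping it dissolved and including polymer-matched, flake-free controls for precipitation and tube losses.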